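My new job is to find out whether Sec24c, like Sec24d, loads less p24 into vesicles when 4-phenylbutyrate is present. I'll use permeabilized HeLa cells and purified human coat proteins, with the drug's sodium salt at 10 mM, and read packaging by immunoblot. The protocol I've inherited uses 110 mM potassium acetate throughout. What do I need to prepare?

First I'll make chloride buffer for the final wash and reaction: 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Acetate occupies the arginines that bind p24 and this drug in human Sec24a crystals grown in 500 mM acetate. It might mask inhibition in an assay, and I can't assume Sec24c is exempt. Chloride works for Sec24d budding from CHO cells, though its advantage over acetate is untested. I'll store my coats in 500 mM NaCl, give controls 10 mM NaCl, and test Sec24c in chloride.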